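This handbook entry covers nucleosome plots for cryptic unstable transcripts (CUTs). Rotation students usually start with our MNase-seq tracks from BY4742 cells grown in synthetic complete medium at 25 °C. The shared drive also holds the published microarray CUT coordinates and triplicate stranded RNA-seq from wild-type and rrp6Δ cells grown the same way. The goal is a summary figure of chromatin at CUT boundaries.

A transcript entered the coordinate file because its array signal rose without Rrp6 in someone else's cultures. Some entries will not respond in ours, yet each counts equally in an average.

1. Scale RNA coverage to ten million mapped reads and average the triplicates, so that depth does not mimic accumulation.

2. Take (rrp6Δ + 1)/(wild type + 1) base by base. Mark entries holding about twofold or higher as confirmed, because this response defines a CUT.

3. Inspect coverage of the others. Well-covered nonresponders are doubtful members, whereas faint entries remain undecided.

4. Always draw complete, confirmed and unconfirmed sets separately, using unscaled 500 bp windows at both boundaries. Even a fifth of the list can dominate a mild dip.

5. Overlay mRNAs and stable noncoding RNAs, whose 3′ depletion shows what misclassified entries might contribute.

6. Draw conclusions from confirmed entries, varying the cutoff to test robustness. If a dip survives, check adjacent genes and MNase bias, since either could cause it.

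7. Compare boundaries with independently mapped ends, because misplaced ends can hide depletion.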